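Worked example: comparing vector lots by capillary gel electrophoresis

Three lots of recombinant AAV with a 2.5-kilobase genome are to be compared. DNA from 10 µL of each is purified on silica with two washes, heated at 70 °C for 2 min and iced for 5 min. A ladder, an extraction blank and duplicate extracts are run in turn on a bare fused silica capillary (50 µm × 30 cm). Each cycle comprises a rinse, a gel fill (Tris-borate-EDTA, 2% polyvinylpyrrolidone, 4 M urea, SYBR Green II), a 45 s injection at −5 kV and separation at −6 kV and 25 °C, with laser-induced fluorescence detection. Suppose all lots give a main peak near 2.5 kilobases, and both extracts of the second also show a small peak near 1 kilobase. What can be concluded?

The main peaks fit the expected genome, so what I need to explain is a faster species appearing twice in one lot and in neither of the others.

I first wonder whether it is full-length DNA in another shape. AAV packages both strand polarities, which can reanneal, and its terminal repeats fold readily, so 4 M urea at 25 °C may not remove all structure. But heating, chilling and urea all limit this, and lots carrying the same genome should share the same conformers. To mimic 1 kilobase, a form would need a large mobility shift and would have to arise only in the second lot despite identical handling. That seems unlikely.

Could it be carryover or an injection effect? The capillary is rinsed and refilled each cycle, and ladder carryover should give several peaks that fade with successive runs. Reagent contamination should appear in the blank and other lots. Electrokinetic injection is sensitive to salt, but twice-washed silica extracts should be similar, and salt would mainly change overall loading. Provided the main peaks are broadly comparable in height, I doubt the other lots are merely hiding the same proportion below detection.

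I also ask whether the material was inside capsids. No nuclease step is described, so silica would recover free DNA too, and the dye does not identify sequence. That limits what I can call the species, but does not undermine the difference between lots.

With a clean blank, I conclude that all three lots contain predominantly genome-length DNA and that the second has a real, minor, shorter nucleic acid species of about 1 kilobase apparent size. A partial or truncated genome is the likeliest explanation. Its peak area gives only an approximate abundance, and calling it packaged vector DNA would take nuclease treatment before extraction together with sequencing.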